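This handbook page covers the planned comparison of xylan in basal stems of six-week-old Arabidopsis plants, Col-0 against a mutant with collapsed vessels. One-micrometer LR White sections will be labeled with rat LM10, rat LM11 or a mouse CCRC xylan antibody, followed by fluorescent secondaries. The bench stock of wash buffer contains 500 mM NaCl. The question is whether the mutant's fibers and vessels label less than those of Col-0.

1. Reserve the bench stock for CCRC slides. At 500 mM NaCl, LM and JIM antibodies bind Arabidopsis LR White sections less consistently, which can mimic a xylan defect even when CCRC labeling is excellent.
2. Wash LM slides and dilute their secondary in 10 mM potassium phosphate, pH 7.2, with 100 mM NaCl (5.84 g/L). This yields interpretable labeling, although the size of the benefit is undetermined.
3. Before accepting high-salt LM images, label about three slides of adjacent Col-0 sections per buffer. Match lots, dilutions, times and exposure so that only the buffer differs.
4. Run no-primary controls in both, because reduced salt may add background.
5. Repeat on a separate day, because failures can be sporadic.
6. If 100 mM gives stronger or more uniform specific signal, redo earlier labeling in it. If both always work, either is acceptable. If neither works, inspect the antibodies and tissue preparation.
7. Label both genotypes together in one buffer so that they are comparable. When the mutant is repeatedly faint at 100 mM beside bright Col-0, record fewer accessible binding sites.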